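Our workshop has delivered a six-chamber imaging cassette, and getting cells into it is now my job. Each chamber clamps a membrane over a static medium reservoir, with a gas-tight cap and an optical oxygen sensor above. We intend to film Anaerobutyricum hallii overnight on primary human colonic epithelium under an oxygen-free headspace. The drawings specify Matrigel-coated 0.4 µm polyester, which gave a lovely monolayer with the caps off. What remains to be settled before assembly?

I must first replace that membrane with 8 µm PET bearing a dried collagen I film. Capping creates an anaerobic air-liquid interface, where the specified support can lose most of its cells once bacteria arrive, however good it looked uncapped. Bigger pores by themselves would leave the sheet unclosed. I'll anchor the collagen using plasma, aminosilane, and glutaraldehyde, dry the gel at 40 °C for five hours or more to leave roughly 5 µm, then rinse and add Matrigel. Our cassette is untested, so I'll compare whole-chamber coverage on both supports after a capped, inoculated night.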